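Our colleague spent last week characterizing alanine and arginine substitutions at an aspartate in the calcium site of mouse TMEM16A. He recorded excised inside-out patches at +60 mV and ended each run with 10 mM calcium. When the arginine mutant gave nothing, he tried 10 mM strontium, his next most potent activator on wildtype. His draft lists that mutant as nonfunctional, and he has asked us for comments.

The label is premature. Calcium and strontium both prefer oxygen ligands, so one mutation can defeat both. He should choose his control by how little the mutations affect it, because wildtype rankings do not carry over. Cadmium is about a thousandth as potent as calcium on wildtype, yet opens otherwise silent mutants without needing an engineered cysteine. He should repeat the runs, ending with 10 mM CdCl₂ without EGTA, and check washout and untransfected patches. A response would mean working channels with impaired calcium activation. Another blank would leave the question open.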